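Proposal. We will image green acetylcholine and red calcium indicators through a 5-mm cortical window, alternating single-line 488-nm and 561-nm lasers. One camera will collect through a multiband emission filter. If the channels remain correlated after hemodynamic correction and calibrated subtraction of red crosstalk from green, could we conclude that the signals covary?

Review. A detector open to two emitters can attribute one's light to the other, manufacturing agreement between them. For that to affect the red frames, something must excite the green sensor while they are taken. With phosphor-converted 565-nm LEDs, a secondary peak near 425 nm can do so by leaking through the excitation filter, which is why those rigs need a 450-nm longpass.

Your red frames are lit by a 561-nm laser line. It has no violet peak, and the green sensor barely absorbs at 561 nm, so an added longpass would have nothing to remove. Use the red frames for subtraction as proposed, and report the remaining correlation as evidence that the signals covary.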